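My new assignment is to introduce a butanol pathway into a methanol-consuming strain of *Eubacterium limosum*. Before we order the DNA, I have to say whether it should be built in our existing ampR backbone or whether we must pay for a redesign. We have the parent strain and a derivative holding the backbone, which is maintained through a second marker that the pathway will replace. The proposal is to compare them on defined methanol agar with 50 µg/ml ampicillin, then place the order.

The order depends on whether ampR can select by itself, and that one plate cannot rule it out. In *E. limosum* ATCC 8486 on reinforced clostridial agar, strongly expressed ampR can fail with ampicillin yet works with carbenicillin at around 15–25 µg/ml. A blank plate could have us paying to replace a serviceable backbone. Carbenicillin is my best prospect, although on methanol agar with our strain and promoter the useful doses may lie elsewhere.

First, I will prepare our own agar with each drug separately at 0, 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. I must resist thinning out the middle of that series, since I may be hunting for a range less than twofold wide.

Next, I will spot 5 µl of the parent on one half of every plate and 5 µl of the derivative on the other, leaving out the second marker's antibiotic. After anoxic incubation, once both have grown on the drug-free plate, I will note the least drug that fully blocks the parent and the most that the derivative tolerates.

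If that leaves a usable interval, I will choose a dose inside it and plate equal, diluted inocula of the derivative and a control carrying a vector without ampR. Dense spots are not enough, because transformants have to grow from single cells. Then I will transform the parent afresh, plate a no-DNA sample beside it, and test colonies for the plasmid by PCR.

What would persuade me to redesign? Failure on ampicillin alone would not. I would switch genes if both strains stopped growing at the same dose on each drug, or if the apparent separation vanished with diluted cells. In that event I would try tet(M), which gives tetracycline resistance on agar in this species, unlike tet(L) and tet(W).

I am holding the order until both titrations are read, and keeping the backbone if either drug selects cleanly.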